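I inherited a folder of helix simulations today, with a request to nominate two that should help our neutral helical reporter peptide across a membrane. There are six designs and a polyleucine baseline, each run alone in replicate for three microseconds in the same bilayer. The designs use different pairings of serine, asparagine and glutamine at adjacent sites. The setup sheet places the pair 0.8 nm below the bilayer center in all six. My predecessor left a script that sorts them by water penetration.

What could make that script give the wrong order? I would worry if the pairs were spread through the membrane. Wetting is greatest at intermediate depth, yet a pair near the center can help more by clearing tails from the core while remaining dry. I would then need to tally tail beads in a narrow midplane slab alongside the water.

But the sheet says 0.8 nm for all six. No design gains a hidden advantage from being more deeply buried. I am comparing side chains at one location, which is where water penetration is a sensible guide, so I will use the script.

I will make sure each helix stays inserted, then average the water beads out to 2.5 nm sideways from it and 2.0 nm above and below the center. After subtracting polyleucine, I will nominate the two wettest and flag any gap smaller than the replica error. Support for this shortcut is thin and labs do not all agree, so I will request free-energy profiles for both nominees and one drier design to check it.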